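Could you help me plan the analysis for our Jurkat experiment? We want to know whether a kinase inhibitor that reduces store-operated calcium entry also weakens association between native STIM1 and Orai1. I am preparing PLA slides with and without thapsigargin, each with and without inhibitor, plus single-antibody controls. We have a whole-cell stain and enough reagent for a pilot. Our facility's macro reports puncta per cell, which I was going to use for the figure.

Spend the pilot on choosing your readout. As these proteins cluster, puncta may become larger, more numerous or both, so your macro could miss a real response. Experience differs among labs for reasons nobody has established, and you need to check your own Jurkats.

1. Run inhibitor-free cells with and without thapsigargin on several days. Match amplification times and imaging settings, and avoid saturation.
2. Segment cells on the whole-cell stain and subtract background. Use the single-antibody slides to fix one threshold per run that preserves resting puncta.
3. Use Analyze Particles in Fiji, excluding tiny noise objects. Keep large puncta intact by skipping watershed, shape filters and restrictive size ceilings.
4. Export each cell's count, integrated intensity, total area and mean punctum area (total area divided by a nonzero count).
5. Lock in the measure that detects stimulation most consistently before opening any inhibitor images.
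6. Compare the thapsigargin response with and without inhibitor across independent runs.

Before making the figure, vary the threshold slightly, check area against intensity, and compare the outcome with your calcium data.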